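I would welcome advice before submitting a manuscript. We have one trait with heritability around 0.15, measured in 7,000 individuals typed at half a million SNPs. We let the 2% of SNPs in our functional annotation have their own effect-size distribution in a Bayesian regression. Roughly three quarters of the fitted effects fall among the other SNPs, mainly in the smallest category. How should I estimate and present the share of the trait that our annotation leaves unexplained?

Correlated SNPs can stand in for one another, and data rarely reveal which one carries a tiny effect. Your remainder offers most of the stand-ins. In a model like BayesRC, even a perfect annotation can lose most fitted effects to that class, especially at low heritability, yet in other settings it loses few. Your three quarters could be leakage, missed signal or both.

Make simulation your main task. Generate traits with heritability 0.15 from your own 7,000 genotypes, leaving the annotation as it is. Draw causal variants entirely from within it, then draw successively larger shares from outside. Refit several replicates per setting and compare mean counts for each class and component with your real fit.

Present every compatible share. If that includes zero, say that the counts demonstrate no missing contribution but cannot rule one out. If simulations show little leakage, take the outside effects seriously.

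Check outside variance against the same simulations, because many tiny misplaced effects add up. Avoid borrowing a correction from another population, since the reasons that leakage varies are poorly understood.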